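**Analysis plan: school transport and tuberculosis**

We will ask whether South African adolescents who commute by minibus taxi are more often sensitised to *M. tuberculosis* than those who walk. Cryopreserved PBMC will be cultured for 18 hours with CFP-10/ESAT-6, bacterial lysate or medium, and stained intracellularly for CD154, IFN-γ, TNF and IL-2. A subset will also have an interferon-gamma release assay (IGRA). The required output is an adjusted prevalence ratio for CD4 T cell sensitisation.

Under these assay conditions, background-subtracted CD154 is detectable in more than half of South African adolescents ahead of IGRA conversion, and converting does not significantly raise it. IFN-γ, TNF and IL-2 are minimal beforehand and do increase significantly. Whatever explains that contrast, an outcome based on detectable CD154 could be common in both travel groups and pull a real association towards 1. The outcome definition therefore takes priority over the regression.

1. **Readout.** We will count CD4 cells expressing one or more of the three cytokines, together with total CD4 cells, in every well.
2. **Outcome.** Participants will count as sensitised if their stimulated and medium counts give a false discovery rate of 0.01 or below in MIMOSA, a Bayesian mixture model, and their stimulated frequency is no less than three times that in medium.
3. **Antigen.** Only CFP-10/ESAT-6 will determine the outcome. Lysate contains antigens common to BCG and environmental mycobacteria, and most BCG-vaccinated adolescents in this setting meet the criteria with it even while IGRA-negative.
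4. **Local verification.** Because laboratories report differing CD154 results, we will compare the IGRA-negative and IGRA-positive members of the subset before unmasking travel data. CD154 and cytokines will each be scored by subtraction and by step 2. A CD154 score that separates the groups may support a secondary analysis. CD154-only responses will be tabulated separately, with their specificity described as unconfirmed.
5. **Estimation.** We will regress the outcome on travel mode by Poisson regression, adjusting for age, sex and household tuberculosis contact, with robust standard errors clustered by school.
6. **Interpretation.** The definition overlooks about a third of recent converters and a tenth of those with lasting IGRA positivity, so responder prevalence will not be presented as infection prevalence.

The headline result will be the cytokine-defined prevalence ratio with its 95% confidence interval.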